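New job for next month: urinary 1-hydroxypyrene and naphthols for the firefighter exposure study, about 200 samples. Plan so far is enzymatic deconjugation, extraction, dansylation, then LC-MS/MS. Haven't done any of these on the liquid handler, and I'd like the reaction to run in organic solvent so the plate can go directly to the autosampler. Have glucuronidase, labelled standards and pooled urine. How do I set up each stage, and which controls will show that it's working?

I'd elute in acetonitrile and dansylate directly, since naphthols are lost during evaporation.

1. Incubate 200 µL urine, labelled standards and 200 µL acetate buffer (pH 5) with enzyme overnight at 37 °C. Include sulfatase, because naphthols are also sulfated.
2. Load conditioned polymeric SPE plates, wash with 30% methanol, dry thoroughly and elute with 300 µL acetonitrile.
3. Add 50 µL each of dansyl chloride (5 mg/mL) and quinuclidine or DMAP (10 mg/mL) in acetonitrile. Seal and try 30 minutes at 60 °C.
4. Quench with aqueous formic acid and inject, diverting early eluate and confirming naphthol isomer separation.

Each plate needs calibrators, blanks, pooled urine with low and high spikes, and glucuronide and sulfate controls to prove hydrolysis. Pilot a reaction time course, and pre-wet tips to stop solvent dripping.

Quinuclidine can give more product with estradiol, but your phenols may differ, so pilot both bases against carbonate buffer, desalting all alike. Compare absolute areas, since internal standard ratios hide poor conversion.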